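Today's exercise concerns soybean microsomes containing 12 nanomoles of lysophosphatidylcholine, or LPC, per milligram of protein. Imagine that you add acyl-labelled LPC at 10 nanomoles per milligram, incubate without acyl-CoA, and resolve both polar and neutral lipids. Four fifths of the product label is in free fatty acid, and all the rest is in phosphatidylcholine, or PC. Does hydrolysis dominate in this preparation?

Yes, it does. You would hesitate if the added LPC greatly exceeded the membranes' own supply, since limited evidence suggests that this can push the main product from PC to fatty acid. But you added ten against twelve, so there was no excess.

Labelled diacylglycerol would count alongside PC as its probable product, but there is none. Dilution by unlabelled LPC matters for nanomoles and cancels from a proportion. Simply divide fatty acid counts by total product counts, and report that hydrolysis accounts for four fifths of the LPC metabolised in this assay.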